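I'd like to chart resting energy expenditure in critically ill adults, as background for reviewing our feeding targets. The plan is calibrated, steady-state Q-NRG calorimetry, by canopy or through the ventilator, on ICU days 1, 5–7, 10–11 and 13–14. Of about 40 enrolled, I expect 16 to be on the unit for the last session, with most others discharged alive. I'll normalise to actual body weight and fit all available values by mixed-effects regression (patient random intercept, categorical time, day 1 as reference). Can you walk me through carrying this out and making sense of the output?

Only 16 of your 40 patients will supply the last measurement, so could the curve move simply because those who leave have different expenditure? That would distort raw daily means. Your model, however, links each patient's repeated values and accommodates departures related to earlier readings. Substantial bias would require leavers to follow different trajectories that those readings did not predict. Even then, the missing values would mostly describe people already discharged, while your late feeding targets concern those still on the unit, whom you are measuring. The plan suits your purpose.

Measure after about 30 minutes of rest, with feeding and ventilator settings stable and no air leaks. Discard the first five minutes and retain a steady period, such as five minutes with VO₂ and VCO₂ varying by under 5%. Record temperature, sedation and intake, and use a consistent actual weight, preferably from before fluid loading.

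Enter one row per patient per session, including incomplete series. In R, fit lmer(kcal_kg ~ time + (1 | patient)), with time as a factor. The intercept estimates day 1 expenditure, and each time coefficient estimates the change from it. For illustration, an intercept of 20 and a coefficient of 3 give 23 kcal/kg/day at that session. The random-intercept standard deviation describes how much patients differ from one another.

Plot the estimated means with 95% confidence intervals and patient counts, expecting wider intervals later, and compare them with your feeding targets at each stage.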